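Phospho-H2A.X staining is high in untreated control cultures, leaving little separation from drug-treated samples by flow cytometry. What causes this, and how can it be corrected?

The likeliest cause in proliferating cultures is normal replication, since S and G2/M cells carry γH2AX without treatment. Plot γH2AX against DNA content, alongside an isotype control and a positive control (10 µM etoposide for two hours), to distinguish these causes:

1. If the background sits mainly in S and G2/M, it is cell cycle signal. Compare samples within each phase, where G1 often separates best. For replication-dependent drugs, compare S phase cells.

2. A very bright subset, often with sub-G1 DNA, suggests apoptosis. Exclude it with a fixable viability dye and cleaved caspase-3, and use healthy, uncrowded cultures.

3. If every phase is bright, suspect excess antibody or nonspecific binding, especially if the isotype is also high. Titrate for the best treated-to-untreated ratio, block with serum and Fc block, and add a wash.

4. If the signal is specific but varies between cultures, suspect stress. Fix promptly after harvest, keep DMSO at or below 0.1%, avoid long EdU or BrdU pulses, and test for mycoplasma.

If etoposide separates well but your drug doesn't, run a dose and time course, such as 1, 4 and 24 hours, and fix without a recovery period because the signal fades with repair. Should flow remain marginal, count γH2AX and 53BP1 foci by microscopy, which distinguishes discrete breaks from diffuse staining.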